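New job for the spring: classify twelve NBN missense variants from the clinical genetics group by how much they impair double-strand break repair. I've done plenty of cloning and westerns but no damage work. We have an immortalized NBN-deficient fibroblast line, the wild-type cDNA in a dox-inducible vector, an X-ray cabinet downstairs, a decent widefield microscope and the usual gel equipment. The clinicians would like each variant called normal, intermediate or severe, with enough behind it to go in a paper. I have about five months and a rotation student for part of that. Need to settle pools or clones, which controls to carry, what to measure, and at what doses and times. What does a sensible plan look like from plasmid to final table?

Use stable pools, with clonogenic survival as the main readout and signalling as support. Pools avoid clonal variation that could swamp an intermediate phenotype.

Spend the first two months on mutagenesis, whole-plasmid sequencing and making two independent pools per construct, at an MOI near 0.3 if lentiviral. Carry empty vector, wild type, benign E185Q and pathogenic 657del5, adding more classified variants if possible. Titrate dox until wild-type NBN matches normal fibroblasts, then use that dose throughout, starting 48 hours before irradiation. Don't equalize variant protein levels, since instability may be the defect. Meanwhile, have the cabinet's dose rate checked and confirm that wild type clearly rescues empty vector.

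In months three and four, run survival at 0, 1, 2, 4 and 6 Gy, in triplicate, three times. Seed 200 to 10,000 cells according to dose and count colonies after 10 to 14 days. The student can blot NBN, phospho-KAP1 and phospho-CHK2 30 minutes after 2 Gy, and stain for nuclear MRE11. If colonies form poorly, use a seven-day growth assay. Residual γH2AX is less useful because the NBN defect is modest.

Keep month five for repeats. Scale survival to each run's wild type and empty vector, with cutoffs fixed beforehand, such as normal above 70 percent rescue and severe below 30. Tabulate rescue with confidence intervals, protein level, signalling and the call, flagging disagreements.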